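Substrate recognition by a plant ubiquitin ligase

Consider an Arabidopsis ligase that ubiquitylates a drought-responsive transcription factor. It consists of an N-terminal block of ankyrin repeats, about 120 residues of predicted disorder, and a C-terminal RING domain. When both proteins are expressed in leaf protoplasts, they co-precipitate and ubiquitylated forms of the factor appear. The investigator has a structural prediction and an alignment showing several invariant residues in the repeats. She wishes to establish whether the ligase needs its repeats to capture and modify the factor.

The first construct should lack the repeats and nothing else. Mutating invariant residues seems gentler, but such residues often hold a fold together, and a damaged domain can impair a protein that functions in its absence. Reducing the ligase to its RING domain is also unsafe, because the disordered region may contribute to binding. Both designs can make dispensable repeats look essential, so even their agreement does not settle the matter.

1. Locate the end of the last repeat in the predicted structure. Remove the whole block at that edge, preserving all of the disordered region and the RING domain. This choice matters more than any later step.
2. Express the deletion, wild type, an inactive RING mutant and empty vector in parallel, and verify comparable ligase levels. Protoplasts contain their own ligases, so some background is expected.
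3. Assess binding by co-immunoprecipitation. Assess modification separately by capturing tagged ubiquitin and blotting for the factor.
4. Read retained activity as evidence that the repeats are dispensable in this assay. Treat lost activity as unresolved until other boundaries have been tried and folding or self-ubiquitylation has been checked.
5. Map binding further with the isolated repeats and the catalytic core. Repeats that bind alone may still be unnecessary. Work out boundaries afresh for each paralog.
6. Only then substitute exposed contact residues to study recognition. Where a substitution fails but the deletion works, the deletion decides the question of necessity.
7. If a relative naturally lacks the repeats, test it as a cross-check. Test any dependence on a substrate modification separately, since another region could recognize the same mark.

Support for this order of work comes from limited, largely qualitative overexpression data, and many point mutants behave well. Expressing the deletion from its native promoter in a null plant checks whether the conclusion holds at normal levels. Validated surface substitutions remain preferable if the repeats are integral to the overall fold or the question concerns one pocket.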